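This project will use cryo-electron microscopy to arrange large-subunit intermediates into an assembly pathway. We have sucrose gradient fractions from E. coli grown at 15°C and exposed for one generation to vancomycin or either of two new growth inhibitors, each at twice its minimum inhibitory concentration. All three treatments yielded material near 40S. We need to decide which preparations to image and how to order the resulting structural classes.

Each preparation must qualify as a precursor before receiving microscope time. Ordering classes by completeness would produce a plausible pathway even from broken ribosomes, because degradation and unfinished assembly can both leave late-binding proteins missing.

The vancomycin sample makes this a real concern. The drug targets the cell wall, yet prolonged cold exposure can yield a 40S particle. Its proposed origin in lysis is unproven, so we will monitor turbidity and released RNA.

We will apply three criteria.

1. The particle must form early. We will add [14C]-uridine at dosing and sample at 1%, 15% and 100% of a generation, alongside vehicle, vancomycin and erythromycin cultures.
2. It must have a precursor's composition. Primer extension should show a higher immature/total 23S rRNA ratio than in matching vehicle fractions, and mass spectrometry should detect assembly factors.
3. It must mature. After drug removal and addition of 1000-fold excess unlabeled uridine, we will allow three hours for label to reach finished particles, with a parallel vehicle chase.

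Only qualifying material, harvested before lysis or any vancomycin peak, will enter the pathway model.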